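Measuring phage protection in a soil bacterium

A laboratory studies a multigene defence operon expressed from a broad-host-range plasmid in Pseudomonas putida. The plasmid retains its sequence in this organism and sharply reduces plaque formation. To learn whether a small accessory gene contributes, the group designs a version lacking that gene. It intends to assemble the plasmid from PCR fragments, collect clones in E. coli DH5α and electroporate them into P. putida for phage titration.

The proposed route takes a complete, potentially expressed defence system through a host in which it has never been tested. If the system harms that host, selection favours defective plasmids, and every colony may carry one. High competence and recA deficiency are no guarantee against this. A stray frameshift could then make the accessory gene seem indispensable.

The better first host is the P. putida strain already known to maintain the working operon. Desalt the assembly and electroporate it directly, accepting fewer colonies. Sequence several plasmids completely and keep correct clones in that strain. Then titre phage on the deletion, wild-type and empty-vector strains in at least three biological replicates. Fold protection equals the empty-vector titre divided by the test titre.

Host intolerance of this kind is thinly documented, and DH5α may prove acceptable for this operon. To find out, transform a wild-type assembly into both organisms and compare the fractions of intact, active clones. Whenever successive clones carry different disabling changes, try another host before screening more.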